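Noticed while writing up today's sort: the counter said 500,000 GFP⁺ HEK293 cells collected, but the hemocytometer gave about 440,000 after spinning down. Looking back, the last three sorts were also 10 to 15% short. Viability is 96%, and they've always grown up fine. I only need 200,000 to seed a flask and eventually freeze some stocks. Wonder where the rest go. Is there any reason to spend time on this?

No, 440,000 out of 500,000 is 88% recovery, which is normal after a sort and a spin. The sorter counts sort decisions, and a few of those drops miss the liquid or don't deliver an intact cell. More cells stay on the tube wall or leave with the supernatant, and your hemocytometer count is only good to about 10% anyway.

With 96% viability and over twice what you need, seed the flask and freeze stocks as planned. If you ever need an exact number, sort about 25% extra into a serum-coated tube containing medium.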